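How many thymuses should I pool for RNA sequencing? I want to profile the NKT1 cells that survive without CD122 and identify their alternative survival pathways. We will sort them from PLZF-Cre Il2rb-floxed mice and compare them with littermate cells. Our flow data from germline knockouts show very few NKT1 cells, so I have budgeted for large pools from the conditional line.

Measure deletion and surface CD122 stage by stage before fixing the pool size. You will probably recover about as many NKT1 cells as from controls, but they will not be a receptor-free population. PLZF-Cre removes Il2rb progressively during maturation, some cells never delete it, and those that do retain some protein. Your proposed libraries would mix undeleted cells with partly depleted ones.

In a pilot, score excision at stages 0 to 3 with a reporter in the floxed allele, or genotype sorted fractions. For deleted cells, express CD122 fluorescence as (sample − background) / (same-stage control − background). Add IL-15-induced phospho-STAT5 staining to see whether the remaining receptor works.

If you have the reporter, sort deleted and undeleted NKT1 cells separately. Divide the cells required per library by the deleted cells recovered per thymus, and round up to get your pool size.

Describe the resulting profile as a response to reduced CD122. Lower Bcl-2 is expected and is compatible with normal cell numbers. Survival alone would not demonstrate an alternative pathway while receptor persists.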